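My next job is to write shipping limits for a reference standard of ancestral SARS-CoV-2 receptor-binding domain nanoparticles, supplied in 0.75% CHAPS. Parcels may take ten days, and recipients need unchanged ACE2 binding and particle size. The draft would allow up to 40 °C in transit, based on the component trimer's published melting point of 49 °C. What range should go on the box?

I can't allow 40 °C. In this buffer, at least one scaffolded ancestral trimer melts at about 37 °C, and its nanoparticles start to lose receptor binding inside a week at 35–40 °C. That is shorter than our journey. The 49 °C figure seems to come from buffer without CHAPS, although I needn't know the cause of the gap to set a limit.

Those particles retain binding and size for four weeks at either 2–8 °C or 22–27 °C. I have no grounds for stretching that to 28–34 °C.

Other labs' experience with detergents is mixed, so I want our own curves on file. I'll run this lot with and without CHAPS together, reading tryptophan fluorescence from 20 to 95 °C, and confirm that our ceiling lies below the start of melting in the shipped formulation. Arrival testing should compare ACE2 binding against material kept at −70 °C, because size can look normal for weeks after binding starts to slip.

I'll specify refrigerated shipping with a temperature logger, and permit excursions up to 27 °C.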